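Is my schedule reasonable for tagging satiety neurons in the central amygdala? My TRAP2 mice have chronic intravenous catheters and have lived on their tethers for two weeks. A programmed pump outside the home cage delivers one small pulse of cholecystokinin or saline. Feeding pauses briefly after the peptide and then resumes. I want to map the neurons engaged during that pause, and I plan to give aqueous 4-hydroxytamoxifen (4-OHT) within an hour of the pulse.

Labeled cells appear when activity drives CreER expression from the Fos locus and 4-OHT allows that CreER to switch on a permanent reporter. Anything activating the region near the dosing time can therefore contribute.

This causes trouble when delivering the stimulus excites the same region. With a formalin injection, for example, restraint and puncture recruit central amygdala neurons of their own. Since formalin's effects last, delaying 4-OHT by about five hours lets the procedural response subside while the wanted activity continues.

Your pump delivers the peptide through an established line to an undisturbed mouse. No restraint or puncture accompanies the pulse, so you have no such response to wait out. Cholecystokinin also acts briefly, and a long delay could miss the neurons you want.

Go ahead with your schedule. Give 4-OHT at the same short interval, by the same route and at the same time of day in both groups. Once the reporter has accumulated, count matched sections and compare peptide with saline, using one value per mouse.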